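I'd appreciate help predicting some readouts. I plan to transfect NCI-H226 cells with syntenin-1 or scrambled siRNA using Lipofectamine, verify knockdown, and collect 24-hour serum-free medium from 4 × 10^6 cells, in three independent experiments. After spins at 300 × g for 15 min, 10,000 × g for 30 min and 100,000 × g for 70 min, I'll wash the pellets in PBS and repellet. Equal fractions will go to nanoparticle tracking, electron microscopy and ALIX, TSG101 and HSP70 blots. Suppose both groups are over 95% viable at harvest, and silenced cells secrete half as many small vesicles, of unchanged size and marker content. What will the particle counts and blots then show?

Differential ultracentrifugation was developed largely on conditioned culture medium. It relies on low viscosity, few competing particles and vesicles that sediment alike between samples. Serum-free NCI-H226 medium fits those conditions, and unchanged vesicle size supports similar recovery in both groups.

Particle tracking also counts debris and residual transfection complexes, which could dilute the difference. A background equal to the control vesicle count would turn a true ratio of 0.5 into 0.75. With the transfection medium replaced, viability above 95%, a 10,000 × g spin and a washed pellet, that much background is unlikely.

Loading could conceal the effect if samples were equalised by protein or particle number. Here, equal fractions from equal cell numbers preserve it, and proportional losses during washing cancel.

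Silenced samples should therefore give about half the particle count, with an unchanged size distribution. ALIX, TSG101 and HSP70 bands should each be about half as intense, within the linear range of detection, leaving marker signal per particle unchanged. Electron microscopy should show similar-looking vesicles, probably sparser, although grid density is only qualitative.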